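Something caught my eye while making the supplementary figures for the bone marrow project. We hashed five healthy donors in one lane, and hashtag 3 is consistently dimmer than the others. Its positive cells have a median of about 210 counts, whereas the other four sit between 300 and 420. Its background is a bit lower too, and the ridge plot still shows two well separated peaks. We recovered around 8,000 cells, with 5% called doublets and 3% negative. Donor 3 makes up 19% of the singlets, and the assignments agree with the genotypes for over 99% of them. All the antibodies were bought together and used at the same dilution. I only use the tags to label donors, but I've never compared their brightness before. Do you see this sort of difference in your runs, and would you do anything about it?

A difference of this size is normal between hashtags, and I wouldn't do anything about it. Hashtag 3 is within twofold of the others, and what matters is the separation between its positive and background peaks. Yours are well separated, donor 3 is almost exactly at the expected 20%, and only 3% of cells are negative. Over 99% agreement with the genotypes is independent confirmation that the labels are right.

Since signal and background are both lower, the likeliest explanation is a small difference in that antibody's effective concentration, oligo conjugation or barcode amplification. That happens even with antibodies bought together. Demultiplexing methods such as HTODemux set a threshold for each tag separately, so they already allow for it.

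- For the supplement, show the ridge plots and report the genotype agreement alongside the doublet and negative rates. If you include a heatmap, use values normalized for each tag so that hashtag 3 doesn't look misleadingly faint.
- For the next run, keep the same dilution. If one sample is especially precious or fragile, you could give it one of the brighter tags.

I'd only retitrate or replace that antibody if its two peaks began to merge in later runs, or if its donor's cells started turning up among the negatives. These assignments are ready to use.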